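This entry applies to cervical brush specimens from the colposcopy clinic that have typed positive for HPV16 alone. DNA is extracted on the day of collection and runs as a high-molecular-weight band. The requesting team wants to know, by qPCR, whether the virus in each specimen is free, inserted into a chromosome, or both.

1. Cover E1 through L1, including both late genes, with five 1–2 kb amplicons, minimizing gaps. Only breaks or deletions that interrupt an amplicon register, so E2 alone misses roughly a quarter of integrations.
2. Quantify each, plus a similarly sized E6/E7 reference, against separate standard curves, because efficiencies differ.
3. Divide each count by E6/E7 and keep the lowest ratio, since averaging hides single breaks.
4. Report below 0.1 as integrated, 0.1–0.9 as mixed and above 0.9 as presumed episomal. Lower that last cutoff if intact controls fall beneath it.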